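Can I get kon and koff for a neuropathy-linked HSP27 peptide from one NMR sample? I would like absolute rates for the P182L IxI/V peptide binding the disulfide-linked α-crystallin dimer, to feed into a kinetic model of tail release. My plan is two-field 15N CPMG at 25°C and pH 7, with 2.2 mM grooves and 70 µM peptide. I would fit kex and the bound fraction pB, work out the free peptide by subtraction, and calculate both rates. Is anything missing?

Your protein is in large excess, so most of the peptide will be bound, and the free concentration will be a small difference between two larger numbers. Any error in pB is magnified in Kd and passes into kon.

That matters because the customary fit, with identical free and bound R2, overestimates Kd roughly tenfold for IxI/V peptides on this domain. It still fits well and gets the shift differences right. The likely explanation is that the bound peptide switches conformations, raising bound R2 and making the fitted pB too small. I would do the following.

1. Run an HSQC titration to about 95% saturation, solubility permitting. Compare its Kd with the CPMG value even if the peaks look sharp.
2. Look for groove peaks that remain weak near the endpoint. Check whether a lineshape fit that includes free-bound exchange still demands a large bound R2.
3. Verify the total groove and peptide concentrations, P and L. Unavailable peptide also lowers pB, and the next step would bury that error in bound R2.
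4. If you have both weak peaks and a mismatch, fix pB = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd, using the titration Kd. Refit with bound R2 floating. Expect similar fit quality and shifts, but no independent affinity.
5. Calculate koff = (1 − pB)·kex and kon = koff/Kd.
6. As a cross-check, free pB and fix bound R2 from the near-saturation lineshapes. This test may mislead, since CPMG pulses can refocus some of the broadening.

Anchoring pB reconciles the datasets, but it has not been shown to make the rates more accurate, so show how they differ between fits. If step 6 brings Kd to the titration value, adopt the unequal-R2 model. If the gap persists, investigate the active peptide concentration and binding model before putting any rates into your kinetic scheme.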